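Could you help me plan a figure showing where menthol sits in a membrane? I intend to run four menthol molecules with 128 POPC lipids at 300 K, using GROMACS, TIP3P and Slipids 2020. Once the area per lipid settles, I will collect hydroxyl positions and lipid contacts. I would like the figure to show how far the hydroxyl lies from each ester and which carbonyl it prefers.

Switch to the original Slipids POPC parameters before you run anything. Your figure uses the esters as landmarks, and in solute-free POPC at 300 K the 2020 update puts them at one depth, whereas the original places sn-1 deeper. The update also reproduces sn-1 order less well, despite its better headgroup and glycerol order. Watching the area won't alert you, because the versions agree on it.

Set the Coulomb and van der Waals cutoffs to 1.4 nm, and use Verlet lists, particle-mesh Ewald and dispersion corrections. For each leaflet, plot the hydroxyl's depth distribution alongside separate distributions for the two esters. Then count contacts with each carbonyl using one distance criterion.

In your methods, acknowledge that the original is weaker on headgroup and glycerol order and gets the splitting wrong at g1 and at sn-2 C2 and C3.

An effect on menthol's own depth or contacts isn't established, so repeating the key runs with both versions is a sensible precaution before claiming a carbonyl preference. Build the main figure from the original.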